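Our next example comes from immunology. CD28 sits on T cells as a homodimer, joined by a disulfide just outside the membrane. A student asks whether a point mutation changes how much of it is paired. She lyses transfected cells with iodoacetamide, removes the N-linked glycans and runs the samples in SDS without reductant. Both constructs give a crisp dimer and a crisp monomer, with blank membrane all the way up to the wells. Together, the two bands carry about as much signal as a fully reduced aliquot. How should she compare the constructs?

She should measure the bands she already has. In each lane, she subtracts background, divides dimer signal by monomer signal, and compares that ratio across independent transfections prepared in the same way.

Some of you may be thinking of the C-terminal fragment of the p75 neurotrophin receptor. With no reductant, that fragment can spread into a smear and show very little monomer, probably because it gets caught in aggregates. The denominator shrinks, so the ratio can come out too high. There, 1% β-mercaptoethanol in the sample buffer clears the smear, and the dimer, linked within its transmembrane segment, survives.

But think about what our student saw. Her lanes are empty above the dimer, and her two bands account for the signal in the reduced aliquot. She has no missing material to recover. Adding a little reductant could only put her exposed disulfide at risk and create monomer that was never in the cell. So she stays with ordinary nonreducing buffer and presents the result as a relative comparison of mutant and wild type.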